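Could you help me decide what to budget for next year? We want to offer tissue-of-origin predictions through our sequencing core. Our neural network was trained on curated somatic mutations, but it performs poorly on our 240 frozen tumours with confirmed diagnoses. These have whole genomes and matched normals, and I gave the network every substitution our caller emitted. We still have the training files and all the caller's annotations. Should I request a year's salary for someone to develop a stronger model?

Hold that request until you have checked for one dominant artefact. Different architectures can all suffer on unfiltered calls, and a single context-specific error may be doing most of the damage.

Reserve a third of your tumours. On the rest, score the existing network with and without full filtering, averaging several runs if it samples mutations. For each diagnosis, lay the 96-class spectrum of failed calls beside those of passing and training calls. Shortlist classes that are overabundant across diagnoses, and see whether they sit in single-base repeats.

The decisive test is to withhold each class's failed calls while leaving all the others in. Calculate (new accuracy − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). A value near 0.8 is plausible, though the precedent is thin. Check your best candidate in the reserved third, alongside a size-matched removal of other failed calls.

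If it holds, you have a specific pipeline fault to monitor. Budget for complete filtering either way. Ask for development money only if filtered accuracy remains inadequate after you have examined caller and cohort differences.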